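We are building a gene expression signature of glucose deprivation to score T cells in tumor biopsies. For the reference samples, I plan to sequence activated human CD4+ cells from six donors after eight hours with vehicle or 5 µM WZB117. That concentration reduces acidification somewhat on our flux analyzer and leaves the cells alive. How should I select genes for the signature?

Validate the treatment first, or your signature may capture respiratory stress. In these cells, WZB117 can reduce oxygen consumption from 1 µM, although glycolysis stops only around 100 µM. Findings vary between laboratories, so check your donors.

Follow both rates across 1–100 µM, starting glucose-free with glutamine and adding 1 g/L glucose 25 minutes after dosing. Respiration lost before that addition cannot reflect blocked import. Proceed only if glucose-driven acidification largely disappears while respiration and viability match vehicle. Probably no concentration will qualify, so budget for selecting genes from glucose withdrawal and add-back samples.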